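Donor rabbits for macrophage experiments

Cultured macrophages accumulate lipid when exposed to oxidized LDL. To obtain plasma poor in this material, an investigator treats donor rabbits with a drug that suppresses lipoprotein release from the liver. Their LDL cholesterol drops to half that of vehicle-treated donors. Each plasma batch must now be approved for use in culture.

Approve batches by oxidized LDL per mL. Collect into EDTA and antioxidants, assay equal volumes with E06, an antibody against oxidized phospholipids, and require a decrease exceeding assay imprecision and vehicle variation.

Cholesterol cannot substitute, because donors keep oxidizing their remaining LDL. Exposure is roughly LDL concentration multiplied by oxidation per particle, so half the particles, each twice as oxidized, deliver the original dose. Evidence for such cancellation is confined to briefly treated mice, and this assay checks whether rabbits behave similarly. If levels hold steady, suppress oxidation in the donors too.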